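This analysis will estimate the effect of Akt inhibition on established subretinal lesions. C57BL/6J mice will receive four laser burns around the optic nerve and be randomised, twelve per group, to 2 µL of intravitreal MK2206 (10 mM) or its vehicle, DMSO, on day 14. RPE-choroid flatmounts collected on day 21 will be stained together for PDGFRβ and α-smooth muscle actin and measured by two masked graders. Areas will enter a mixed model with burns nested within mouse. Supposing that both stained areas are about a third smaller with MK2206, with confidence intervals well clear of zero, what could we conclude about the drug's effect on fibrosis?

Your injection is large for this eye. Intravitreal dosing is most forgiving when the vitreous dilutes the solvent many times over, but a mouse has only roughly 5 µL, so 2 µL of DMSO could injure tissue and shift lesion size. Both groups receive that insult, however. To create a one-third difference, it would have to act unequally between randomised groups or interact strongly with the drug. It could affect how well the effect size carries over to another formulation, but it is unlikely to create the difference.

The same small volume matters for mechanism. You are delivering 20 nmol, nominally giving millimolar concentrations, roughly a thousand times what inhibits Akt in cells. Reflux, precipitation and clearance will reduce exposure at the lesion, but off-target or cytotoxic actions remain plausible. These would still be effects of MK2206, although attributing them to Akt would need a lower dose with reduced phospho-Akt and preserved retinal structure.

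Your markers identify pericytes and myofibroblasts, so their area stands in for scar tissue. That is reasonable at day 21, when these lesions are substantially fibrotic, although some signal will come from vessel-associated cells, and neither marker measures collagen.

You could conclude that MK2206 given on day 14 reduces the pericyte and myofibroblast area of established lesions by about a third relative to vehicle at day 21, supporting an antifibrotic effect at this dose. Without a day 14 measurement, that could reflect either slowed growth or regression.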